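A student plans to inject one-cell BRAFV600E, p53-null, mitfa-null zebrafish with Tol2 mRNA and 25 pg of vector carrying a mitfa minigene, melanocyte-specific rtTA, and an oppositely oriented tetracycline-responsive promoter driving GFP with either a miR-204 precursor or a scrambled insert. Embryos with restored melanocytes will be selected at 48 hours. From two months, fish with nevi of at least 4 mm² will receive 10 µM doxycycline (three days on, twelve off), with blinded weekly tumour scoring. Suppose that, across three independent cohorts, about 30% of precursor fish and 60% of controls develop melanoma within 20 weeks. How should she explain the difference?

I want to know whether anything besides miR-204 separates these groups. Both get the same vector backbone, rtTA, GFP and doxycycline schedule, so drug effects and the burden of the expression system are shared. Mosaic Tol2 integration will make individual fish vary, but it has no obvious reason to favour the same arm in three independent cohorts.

The possibility that gives me more pause is promoter leak. Tetracycline-responsive promoters can have some basal activity, and early miR-204 could alter melanocyte numbers, leaving fewer cells at risk before treatment begins. To explain a halving of incidence, that would need to leave a substantial difference in the fish that actually enter the comparison. Yet embryos are selected for restored melanocytes, and adults qualify only once they have a nevus of at least 4 mm². A serious early deficit would mainly reduce the number of qualifying fish. The threshold does not make nevus burden identical, but basal expression is normally far below induced expression, so a large hidden difference seems unlikely. Comparing nevus area at entry and looking for GFP before induction would check this cheaply. A little leak would affect claims about when miR-204 acts more than whether it acts.

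I also wonder whether three days of induction in every fifteen is enough. Mature microRNAs generally persist beyond the pulse, and inadequate induction would shrink a difference rather than create one.

She should explain the result as miR-204 expression in the melanocyte lineage suppressing or delaying progression from nevus to melanoma in this BRAFV600E, p53-null background. The risk by 20 weeks is roughly halved, an absolute reduction of about 30 percentage points. Tumour-free survival curves from the first dose would present this well. The data do not identify the responsible targets or distinguish lasting prevention from delay, but the tumour-suppressive interpretation is sound.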